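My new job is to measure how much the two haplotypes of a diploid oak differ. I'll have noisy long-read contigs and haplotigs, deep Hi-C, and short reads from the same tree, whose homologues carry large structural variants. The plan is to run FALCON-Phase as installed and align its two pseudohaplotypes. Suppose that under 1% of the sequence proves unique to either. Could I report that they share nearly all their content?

Sparse contacts causing phase switches would be the obvious objection, but the Hi-C is deep.

I'm less comfortable measuring difference on material that has first been selected for similarity. Whenever a preparation discards things according to the property under study, the survivors give a skewed account. I remember that washing fat out of lipid extracts with hexane also carries off ceramides while leaving phospholipids, so the tissue seems poorer in ceramide than it is.

My discarded layer would be the haplotig ends that match nothing on the primary. Divergence would read low, and I might describe as biology a resemblance that the software made. So no, I couldn't report it.

FALCON-Phase trims haplotigs to their aligned span, and tens of megabases can go without warning. I'll change placement to report zero and full length as the limits of each placed haplotig. I'll run Merqury before and after, looking for almost no growth in missing heterozygous k-mers. There is also a separate quirk to allow for: pseudohaplotypes fill in with primary sequence wherever no haplotig exists, which makes those regions look homozygous. I'll therefore take my figure from unzip-style haplotigs aligned to the phased primary assembly.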